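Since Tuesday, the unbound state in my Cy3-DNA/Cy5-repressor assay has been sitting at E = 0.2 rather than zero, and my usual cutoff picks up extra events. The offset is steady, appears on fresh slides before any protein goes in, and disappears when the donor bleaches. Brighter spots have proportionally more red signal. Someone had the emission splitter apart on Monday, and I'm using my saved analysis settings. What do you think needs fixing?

Your donor leakage correction almost certainly needs remeasuring. A red signal that appears without protein, scales with Cy3 brightness and vanishes when Cy3 bleaches is donor emission reaching the acceptor channel. Monday's work probably changed how much gets through, so your saved correction no longer matches.

Check the splitter before recalibrating, because the change is large. An apparent E of 0.2 means the residual red signal is about 25% of the donor signal, whereas total leakage for this pair is typically around 5 to 15%. Ask what was moved, then confirm that the correct dichroic is fully seated and facing the right way, since its cutoff shifts with angle. Next, check that the Cy5 emission filter is present and is the original one, and do the same for the donor filter.

Comparing raw counts with a movie from last week at the same settings will help locate the fault. More red with less green points to the dichroic, more red with unchanged green points to the red filter, and less green alone suggests a clipped, defocused or wrongly filtered donor path.

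Once the optics are settled, redo the channel registration with multicolor beads, because the saved map is probably stale too. Record a few hundred Cy3-only molecules and plot background-subtracted red against green intensity. The slope is your leakage factor. Subtract that factor times the donor signal from the red signal before calculating E, and the unbound peak should return to zero. Remeasure gamma as well, ideally from acceptor bleaching steps on a Cy3/Cy5 duplex, then check that your cutoff gives essentially no events on a protein-free slide.

The data since Tuesday should be recoverable. Before anyone touches the splitter again, record beads, donor-only DNA and the duplex in its current state, so those movies get their own calibration. Reanalyze them with that, since simply raising the cutoff would leave the efficiencies wrong.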